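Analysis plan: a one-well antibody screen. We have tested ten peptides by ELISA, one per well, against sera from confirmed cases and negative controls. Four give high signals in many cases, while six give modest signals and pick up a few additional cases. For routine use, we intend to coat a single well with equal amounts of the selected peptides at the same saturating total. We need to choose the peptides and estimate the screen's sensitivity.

These readings arise on surfaces packed with identical peptides, where antibodies can attach by both arms. Among N peptides, only about 1/N of neighbors match. This probably explains why mixtures typically read below a serum's best peptide, even with excess antigen. Strong peptides usually lose little sensitivity, but moderate ones may lose twenty points or more, so we cannot simply total their coverage.

1. We will start with the four strong peptides, each at one quarter of the total concentration.
2. We will run mixtures and individual peptides with identical sera and reagents, including weak reactors, and subtract each serum's no-peptide background.
3. Each mixture will get its own cutoff from negative sera.
4. We will calculate retention as mixed signal divided by best individual signal, estimating it separately for weak reactors. Sera whose best signal is below the mixture's cutoff divided by typical retention are at risk.
5. A moderate peptide will be added only if it gains more positives than it loses at matched specificity.

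Because laboratories' findings differ, especially for small mixtures, we will confirm sensitivity on independent sera against separate wells and the best single peptide.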